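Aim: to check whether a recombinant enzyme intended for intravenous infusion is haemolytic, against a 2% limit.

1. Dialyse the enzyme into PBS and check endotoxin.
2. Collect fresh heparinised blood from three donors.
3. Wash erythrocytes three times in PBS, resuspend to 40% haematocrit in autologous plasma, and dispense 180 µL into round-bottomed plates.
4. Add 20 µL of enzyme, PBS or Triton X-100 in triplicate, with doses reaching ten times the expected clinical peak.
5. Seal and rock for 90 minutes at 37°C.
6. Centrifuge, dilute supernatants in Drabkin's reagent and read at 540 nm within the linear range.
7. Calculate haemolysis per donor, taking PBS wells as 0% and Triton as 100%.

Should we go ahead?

A false negative would be the costly error here, so I looked first for anything that could silence the enzyme. PBS supplies no calcium or magnesium, which many membrane-damaging enzymes need. However, the cells go back into plasma, and heparin, unlike EDTA or citrate, leaves those ions largely available. Heparin can bind some basic proteins, but nothing stated suggests that this enzyme is inhibited by it. Albumin and plasma inhibitors may protect the cells, but they would do so during an infusion too. Fresh plasma also retains complement, although heparin may dampen it somewhat.

The handling could instead create lysis. Dialysis into PBS removes stabilisers and osmotic differences that might damage cells, and the PBS wells share the same dilution, plastic and rocking. It does mean that the result describes the enzyme rather than its final formulation, which fits your aim. Sealing limits evaporation, and plasma glucose should comfortably sustain the cells for 90 minutes.

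At the readout, plasma colour and any haemoglobin released during washing are subtracted using each donor's own blank. Oxidation of haemoglobin by the enzyme should not hide lysis, because Drabkin's reagent converts both oxyhaemoglobin and methaemoglobin to the same measured form. Triton at the usual final concentration of about 1% should lyse even this dense suspension, and it is unlikely to disturb the colour after dilution.

The high haematocrit does introduce a small bias. Intact cells occupy about 36% of each test well, so released haemoglobin is concentrated in the remaining liquid, whereas in Triton wells it spreads through the whole volume. Low levels of lysis will therefore read roughly one and a half times too high, which errs towards safety against your 2% limit.

I would go ahead as planned. I am fairly confident that the risk of missing meaningful direct haemolysis is low.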